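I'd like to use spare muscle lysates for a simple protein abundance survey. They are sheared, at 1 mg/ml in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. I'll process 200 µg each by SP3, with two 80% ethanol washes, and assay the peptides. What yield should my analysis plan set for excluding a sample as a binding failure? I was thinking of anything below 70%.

Detergent reaching the spectrometer is the obvious fear, but your ethanol washes are there to remove it.

The difficulty is that your rule assigns the losses of a whole procedure to one step, which looks weak only if you judge it by how the material behaves before treatment. Such judgments often fail when a step unfolds molecules and changes the solvent, since what kept them dissolved may no longer operate.

With negative beads, negative SDS-coated protein and a pH below the customary range, a yield of one half would seem to confirm poor binding. Yet ethanol probably collects denatured protein on the beads by aggregation, for which native solubility and charge are poor guides. Peptide yield also includes washing, digestion and elution losses, and can be near 50% when everything works. Your threshold could exclude every good sample and send you off adjusting the buffer.

Expect SP3 to capture around 90% or better from these lysates at pH 6.0, and leave them unadjusted. Use 2 mg of beads in 40 µl and 400 µl of absolute ethanol per 200 µl sample, and keep each binding supernatant. Multiply its protein concentration by its volume, about 640 µl, and divide by the 200 µg input. Make the standards in the same buffer, detergent and ethanol mixture. Record peptide yield separately, and flag binding only when the unbound share is well above 10–20%. For those samples, check assay background first, then ethanol fraction, bead amount and DNA shearing.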